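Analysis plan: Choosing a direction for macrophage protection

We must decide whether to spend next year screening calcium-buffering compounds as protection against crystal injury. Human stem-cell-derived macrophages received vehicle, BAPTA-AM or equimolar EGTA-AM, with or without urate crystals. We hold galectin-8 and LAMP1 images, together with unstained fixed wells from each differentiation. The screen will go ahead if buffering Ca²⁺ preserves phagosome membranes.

Galectin-8 can need a local Ca²⁺ leak to reach damaged membranes, so its disappearance under BAPTA-AM does not establish protection. Relying on it could commit us to screening for compounds that merely block recruitment.

The decision will rest on galectin-3, which is still recruited under chelation. We will stain the spare wells for both galectins and LAMP1, verify a clear, unsaturated vehicle response, and segment each channel independently. The endpoint is mean galectin-3-positive compartments per cell with crystals minus the matching mean without crystals. We will use fractions if compartment numbers differ, and pair comparisons by differentiation. Galectin-8 will be reported separately, including its presence on galectin-3-positive compartments.

If the endpoint falls and preloaded dextran release confirms protection, the screen proceeds. If it holds or rises, loss of galectin-8 will not justify proceeding. Because galectin-3 favours extensive injury, any claim about small lesions will also require dextran.

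The Ca²⁺ dependence has not been established for crystals. Loss of galectin-8 from galectin-3-positive compartments with BAPTA-AM, but not the slower EGTA-AM, would support it here.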